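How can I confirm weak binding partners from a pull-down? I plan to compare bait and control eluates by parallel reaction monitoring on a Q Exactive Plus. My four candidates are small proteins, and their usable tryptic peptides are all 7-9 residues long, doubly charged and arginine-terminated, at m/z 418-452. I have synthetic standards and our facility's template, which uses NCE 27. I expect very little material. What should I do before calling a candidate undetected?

Your peaks come from fragments made by colliding peptides with gas, so a poor collision energy can hide a real partner. On your instrument, peptides like these usually peak at a direct energy of 10-12, about half what NCE 27 converts to.

Would another instrument behave similarly? My guess is that some would, but check if you move the assay.

Switch from normalized to direct energy, inject your standards at the minimum of 10, and climb by 2 until fragment signal drops. Compare bait and control at each peptide's best setting, often 10 itself.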